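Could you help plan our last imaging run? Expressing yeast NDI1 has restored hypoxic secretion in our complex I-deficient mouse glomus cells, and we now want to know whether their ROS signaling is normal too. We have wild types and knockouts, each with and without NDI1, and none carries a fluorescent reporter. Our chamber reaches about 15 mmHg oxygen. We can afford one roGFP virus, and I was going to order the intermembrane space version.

Order the matrix version, because that is the side NDI1 faces. The intermembrane space can oxidize normally even while NDI1 converts the usual hypoxic drop in matrix ROS into an increase.

Image all four groups before, during and after hypoxia. Using background-subtracted F400/F484, subtract each cell's baseline from its value just before reoxygenation. Expect negative changes without NDI1 and positive changes with it, even on the wild-type background. The evidence is still slim, so confirm those signs yourself. A reversible rise only with NDI1 means the rescue has altered where ROS appears.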